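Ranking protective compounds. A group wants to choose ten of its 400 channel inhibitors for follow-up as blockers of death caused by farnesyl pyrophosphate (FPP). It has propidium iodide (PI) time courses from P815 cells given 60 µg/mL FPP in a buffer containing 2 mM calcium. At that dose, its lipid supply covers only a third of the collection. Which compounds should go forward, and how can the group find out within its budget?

Before trimming the collection, change the order of addition. Death requires calcium, but FPP can precipitate when it enters a calcium-containing well. Letting cells meet the lipid first lowers the detectable dose to about 9–12 µg/mL, which may bring the whole screen within reach.

Wash cells twice in calcium-free PBS and plate 100,000 in 80 µL of 0.9% NaCl with 2.5 µg/mL PI. Incubate with compounds for 20–30 minutes and take a baseline. Mix in 20 µL of 5× FPP in saline, wait 10 minutes in every well, then add CaCl₂ to 2 mM. Read every 30 seconds for an hour and divide by baseline.

Pilot 6, 9, 12, 18 and 30 µg/mL, and screen at the lowest reproducible dose, probably 12–30 µg/mL. Include calcium-first wells in saline, since other buffer differences may explain some of the saving.

Rank compounds by how much they suppress PI uptake, using 100 µM triphenylphosphine oxide as a protective reference. Exclude simple calcium chelators before choosing the ten.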